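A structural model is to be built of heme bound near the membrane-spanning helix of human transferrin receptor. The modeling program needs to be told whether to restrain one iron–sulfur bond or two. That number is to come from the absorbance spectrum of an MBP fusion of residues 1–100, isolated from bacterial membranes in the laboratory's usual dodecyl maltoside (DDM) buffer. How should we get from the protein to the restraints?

The usual route is to read the ligands from one purified sample, but that can build an effect of purification into the model.

Start with what produces the signal. The Soret band reflects the iron's ligands in the cuvette, and two cysteine thiolates give a split band near 370 and 450 nm. A membrane fragment reaches the cuvette surrounded by detergent, so its spectrum belongs to the protein and recipe together. This fragment shows the split with a Triton X-100 recipe but peaks near 385 nm with a DDM recipe, probably having lost one cysteine ligand.

It follows that you must hold the starting material fixed and vary the recipe. Halve one membrane batch. Use 1% fresh Triton for extraction and 0.1% afterward on one half, and 2% DDM followed by 0.2% on the other. Exclude imidazole, which displaces cysteines, and blank each against its own buffer.

Matching spectra allow either recipe. If only one reproducibly splits the band, use it unchanged to compare wild type, C62A and C67A. If both mutations remove the split, restrain two bonds and present the model as describing the fragment under those conditions.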